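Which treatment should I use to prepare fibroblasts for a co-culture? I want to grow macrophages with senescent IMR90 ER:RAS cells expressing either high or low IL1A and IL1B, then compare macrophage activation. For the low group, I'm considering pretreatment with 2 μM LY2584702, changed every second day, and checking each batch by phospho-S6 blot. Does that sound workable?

Choose your low group by measuring IL1A and IL1B mRNA directly, with combined S6K1/2 knockdown tested beside the drug. Your regimen turns phospho-S6 down in these fibroblasts but only trims those transcripts, so a batch could pass your blot while still expressing plenty of both. Knockdown reduces them further.

Before adding macrophages, run vehicle, inhibitor, scrambled siRNA and the double knockdown in parallel, collecting RNA and protein together. If the inhibitor suppresses phospho-S6 but only knockdown gives a clear cytokine drop, make your low group with knockdown and your high group with scrambled siRNA.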